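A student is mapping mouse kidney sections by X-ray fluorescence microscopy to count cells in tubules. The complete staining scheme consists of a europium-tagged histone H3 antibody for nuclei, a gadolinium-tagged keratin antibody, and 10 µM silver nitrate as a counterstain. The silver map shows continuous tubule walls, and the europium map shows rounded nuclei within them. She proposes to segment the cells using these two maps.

1. When does a silver counterstain put the nuclear image at risk?

The known problem arises when silver nitrate follows an iridium DNA intercalator. The two can form flakes that add false signal to both channels and imitate nuclei.

2. Does that apply to these kidneys?

It does not. Her nuclei are labeled with a europium-tagged antibody, and the sections contain no iridium to precipitate with the silver.

3. How should she proceed?

She should segment as planned, taking nuclei from europium and the outline from silver, and check the boundaries against the images as usual.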